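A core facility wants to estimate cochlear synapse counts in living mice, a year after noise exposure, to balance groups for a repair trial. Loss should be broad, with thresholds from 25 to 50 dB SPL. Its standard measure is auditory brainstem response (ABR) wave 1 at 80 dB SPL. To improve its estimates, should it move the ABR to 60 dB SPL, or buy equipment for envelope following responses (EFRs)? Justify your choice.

Model answer: The case for buying rests on an existing method being judged at a single, intense setting. When a probe is made intense to overcome one source of variation, it can lose some of its ability to resolve another. A rival method run at a gentler setting may then get credit that belongs to the setting.

The facility's loud tones limit the influence of outer hair cell damage, but probably sacrifice information about synapses. They excite remote parts of the cochlea, and missing fibers may matter more for weaker sounds. A good EFR, delivered at 70 dB SPL, could therefore beat the standard ABR and persuade the staff that the technique itself is superior.

They should change the level. In mice with broad loss, wave 1 at 60 dB SPL predicts counts with an error of around two synapses per inner hair cell. That is better than the 80 dB amplitude or growth slopes, and about as good as the best EFR. Using both techniques gains very little more.

The facility should verify a measurable wave at 60 in its least sensitive ears, averaging longer where needed. It should then regress histological counts on amplitude at matching frequencies in a calibration group, and test the predictions on animals withheld from the fit.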